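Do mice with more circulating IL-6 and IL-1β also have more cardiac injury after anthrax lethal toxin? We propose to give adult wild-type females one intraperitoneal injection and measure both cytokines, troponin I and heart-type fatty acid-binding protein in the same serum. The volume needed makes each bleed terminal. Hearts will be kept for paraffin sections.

Separate groups will be assigned in advance to collection at 6–8, 24 and 48 h, each with its own vehicle controls. All blood will be drawn by one venous route to avoid marker contamination from cardiac puncture.

Collection will not wait for symptoms. In some mice, these markers climb within about 6–10 h, remain elevated to roughly 36 h, and can normalize before illness appears at around 55–60 h. A correlation calculated from sick animals could thus treat damaged hearts as healthy. Paraffin sections will not be used to classify mice as uninjured, because they may miss the damage.

Other laboratories find troponin still elevated at 48 h, so we will first run this schedule on a few animals and note when signs begin.

Spearman correlations between cytokines and markers will be calculated among toxin-treated mice within each time point. The 24 h group will supply the main estimate, and the 48 h group will supply a second if our preliminary run shows troponin remaining above control levels.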